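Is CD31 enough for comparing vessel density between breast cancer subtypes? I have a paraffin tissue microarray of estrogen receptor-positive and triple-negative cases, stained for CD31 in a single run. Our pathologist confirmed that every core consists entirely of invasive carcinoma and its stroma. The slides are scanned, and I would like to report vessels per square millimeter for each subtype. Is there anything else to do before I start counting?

Most people would count CD31-positive profiles and divide by tissue area, and that is the right choice for your array.

CD31 can mislead when a comparison includes normal breast lobules, where most capillaries may stain for CD36 without detectable CD31 or von Willebrand factor. Some vessels around in situ lesions share that pattern. Such comparisons call for counting validated vessels with either CD36 or CD31. Your cores, however, contain only invasive carcinoma, whose vessels are generally CD31-positive and largely lack CD36.

Set your threshold against a control without primary antibody, exclude folds and necrosis, and count each vascular profile once, blind to subtype. Reject stained plasma cells by their morphology. Divide by viable area, average the cores from each patient, and compare the subtypes using those patient values.

Laboratories have had mixed results with these marker patterns, so check a few cores from each subtype for unstained channels holding red cells. That is ordinary quality control, and you can do it on the scans you already have.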